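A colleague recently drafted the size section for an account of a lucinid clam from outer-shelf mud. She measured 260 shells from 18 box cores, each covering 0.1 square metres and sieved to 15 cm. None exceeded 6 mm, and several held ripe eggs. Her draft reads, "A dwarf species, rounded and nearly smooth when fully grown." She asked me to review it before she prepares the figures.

Bivalves can go on growing and changing shape after they first reproduce, and identical cores can miss the same animals at every station. Neither her eggs nor her 260 shells therefore establish "fully grown."

Her most useful next step is to examine regional trawls that came up full of mud, including large lucinids filed under other names. Her cores total 1.8 square metres, so the 95% upper density limit for unseen large clams is about 3/1.8, or 1.7 per square metre. Clumping loosens that limit, and it does not apply below 15 cm.

She should also plot shell proportions against length to see whether shape is still changing, and match any larger candidates by larval shell or DNA. If deep, bulky samples also stop at 6 mm, "dwarf" becomes credible. Without them, I would give the observed maximum and the lengths of ripe animals separately, and call final size and form unconfirmed.

This caution comes from a few observations on thyasirids, and her lucinid may really be small.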